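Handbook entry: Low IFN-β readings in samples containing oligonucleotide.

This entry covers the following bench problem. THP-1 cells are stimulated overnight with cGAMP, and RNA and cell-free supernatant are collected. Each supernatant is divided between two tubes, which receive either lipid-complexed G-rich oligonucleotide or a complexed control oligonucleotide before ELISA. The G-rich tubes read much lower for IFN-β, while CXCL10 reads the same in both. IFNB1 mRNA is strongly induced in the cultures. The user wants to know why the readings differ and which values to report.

When G-rich DNA is transfected into living monocytes, low interferon with preserved mRNA calls for direct measurement of translation, because CXCL10 can keep being made during a global shutdown. Here the DNA was added after the cells were removed. Both tubes began with the same secreted protein, so translation cannot explain the difference. Troubleshoot this as ordinary assay interference or sample loss.

1. Repeat the split with matched volumes, tubes and incubation times, including an aliquot that receives only buffer. This excludes unequal dilution or handling and provides a reference value.

2. Prepare further aliquots with lipid alone and with each oligonucleotide alone. These show whether the effect requires the DNA, the carrier or the complex.

3. Run each additive in fresh medium without cytokine. These blanks reveal any change in background signal.

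4. Add a known, mid-range amount of recombinant IFN-β to a portion of each sample. Calculate percent recovery as 100 × (spiked reading − unspiked reading) / concentration added. Roughly 80–120% is usually acceptable, and low recovery confined to the G-rich samples implicates that additive.

5. Assay a twofold dilution series and multiply each reading by its dilution factor. Corrected values that rise with dilution suggest an interfering substance being diluted out. Use only points within the standard curve.

6. If interference persists, prepare standards in medium containing the same complexes, or try a kit with a different antibody pair. Matched standards compensate for a consistent effect, while different antibodies may avoid it. Confirm recovery again afterward.

7. Report the buffer-only aliquot as the culture's IFN-β output, provided its recovery is acceptable. Record the lower reading as an effect of the additive on the sample or its measurement. The unchanged CXCL10 reading is compatible with this, since interference can differ between analytes. No polysome gradient or puromycin labeling is needed.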